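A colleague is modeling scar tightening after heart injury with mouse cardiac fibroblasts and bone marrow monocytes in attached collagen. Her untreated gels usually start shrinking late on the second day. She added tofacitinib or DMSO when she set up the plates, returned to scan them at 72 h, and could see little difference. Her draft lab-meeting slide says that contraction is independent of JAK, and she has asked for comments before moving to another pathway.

A gel's final area reflects days of successive signals, so the same inhibitor can give different answers depending on when it arrives. In fibroblast–monocyte gels, tofacitinib can fail at setup yet prevent most contraction when introduced a day later. TGF-β receptor inhibition can do the opposite. The slide therefore supports only the statement that a dose at setup had little effect.

The essential repair is to include gels that spend their first day without drug. Topping up from the beginning may not do the same job, because it is unknown whether early dosing fails through drug loss, adaptation or opposing effects on monocytes.

1. Cast drug-free gels at the usual cell densities, let them set, add medium and call this 0 h. Use several independent cell preparations.

2. Allocate triplicates to vehicle, tofacitinib at 0 h, tofacitinib at 24 h, and tofacitinib at both times. Include fibroblast-only gels, plus co-cultures given 5 µM SB-505124 at 0 h as an expected inhibition control.

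3. Make each tofacitinib addition 1 µM, counting the gel in the volume. Pipette into the existing medium so that secreted factors remain, and give matched vehicle to the other wells.

4. Scan daily, checking that vehicle gels are still full-sized at the delayed addition.

5. At 72 h, express the area lost as a percentage of uncontracted area. Compare means paired by preparation, treating the 24 h arm against vehicle as the primary test.

6. Before accepting any negative, confirm reduced phospho-STAT3 in parallel gels.

If both delayed and double dosing work, fading activity becomes plausible. If only delayed dosing works, early exposure itself is implicated.

The evidence for this schedule is narrow and may not transfer to mouse heart cells. If the outcome is unclear, she should try further addition times across her cultures' lag before dropping JAK.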